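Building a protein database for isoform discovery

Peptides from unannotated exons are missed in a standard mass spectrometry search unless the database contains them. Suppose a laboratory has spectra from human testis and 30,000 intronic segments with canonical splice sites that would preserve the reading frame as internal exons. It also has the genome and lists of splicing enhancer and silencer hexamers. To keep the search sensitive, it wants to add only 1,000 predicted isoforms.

The database is only as useful as the exons selected for it. Selecting on internal motif density admits pseudo-exons from uniformly favorable regions and excludes real exons that are distinctive only locally. Selection should instead rest on contrast with the adjacent introns, which particularly improves the silencer evidence.

Extract three sense-strand segments: the candidate less 3 nucleotides at either end, upstream positions −120 to −21, and downstream positions +7 to +106. Scan them individually with each list, counting covered positions once. With De as the candidate's covered fraction and Di as that of the combined flanks, compute (De − Di) / max(De, Di), setting 0/0 to zero.

Prefer candidates with positive enhancer and negative silencer values, checking any combined ranking on held-out known exons and pseudo-exons. Antisense Alu segments need Alu pseudo-exon controls, being naturally silencer-poor. Exons below 46 nucleotides and introns below 126 fall outside the validated range.

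Insert the best 1,000 into their host transcripts and translate them. Young or rarely used exons will remain underrepresented.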